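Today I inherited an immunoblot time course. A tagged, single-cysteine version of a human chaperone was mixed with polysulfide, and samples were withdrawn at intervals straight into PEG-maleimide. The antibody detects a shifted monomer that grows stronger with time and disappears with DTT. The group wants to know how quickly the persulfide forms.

A quick fit could report crosslinking as persulfide formation. Sulfur bridges between subunits can break during labeling, so even an entirely dimerized time point might blot as DTT-sensitive PEGylated monomer. So far I have evidence only that sulfur goes in.

I will repeat the series, withdrawing an extra, label-free portion each time and running it promptly, unreduced and unboiled. Its dimer signal over dimer plus monomer estimates crosslinking, provided both transfer and detect comparably. Only protein that is monomeric without label can count toward free persulfide.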